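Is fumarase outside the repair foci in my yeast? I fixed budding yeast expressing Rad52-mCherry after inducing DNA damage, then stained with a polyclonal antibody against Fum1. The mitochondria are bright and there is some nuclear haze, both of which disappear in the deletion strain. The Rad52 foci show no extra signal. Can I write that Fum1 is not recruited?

That sentence could report a false negative as biology. An antibody can be specific, and work in nucleoplasm, yet miss its target inside foci. Express GFP-Fum1 with its epitopes intact and its mitochondrial presequence removed so it can reach the nucleus. Find Rad52 foci enriched in GFP, and check whether your unchanged Fum1 stain, read in far-red, is enriched there too. If so, write "no detectable enrichment". If only fusion outside the foci stains, or no foci turn green, recruitment remains unknown. Staining for mCherry cannot substitute, because Fum1's own epitopes might be hidden.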